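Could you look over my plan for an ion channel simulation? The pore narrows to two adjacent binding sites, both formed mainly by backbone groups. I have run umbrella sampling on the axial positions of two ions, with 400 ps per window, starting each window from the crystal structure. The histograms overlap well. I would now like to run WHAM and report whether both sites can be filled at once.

First plot side-chain torsions in every window for all residues whose backbone coordinates the ions. Even a side chain pointing away can reshape a site, and rare flips leave unequilibrated mixtures that can erase a stable state despite good overlap.

If a torsion flips rarely, compute one ion map per rotamer, using the same dihedral restraint throughout that map's windows and a separate WHAM run. Then compute the torsional free-energy profile with zero, one and two ions bound. A rotamer that stabilizes double occupancy should be favored by it. Report each map as conditional on its rotamer.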